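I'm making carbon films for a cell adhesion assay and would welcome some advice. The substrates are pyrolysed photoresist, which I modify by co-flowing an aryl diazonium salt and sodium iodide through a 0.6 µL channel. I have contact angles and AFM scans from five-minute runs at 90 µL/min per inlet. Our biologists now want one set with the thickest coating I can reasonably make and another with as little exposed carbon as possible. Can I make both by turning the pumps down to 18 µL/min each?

Treat these as two recipes, both needing longer runs. Five minutes at the lower setting may give just one molecular layer. The likely reason is that the reaction releases iodine, which collects in slow streams and removes the radicals that build the coating.

For the thick set, find the intermediate flow where growth is greatest. Dividing channel volume by combined flow puts your present runs at 0.2 seconds, a sensible centre. Add five-minute runs at 30 and 270 µL/min per inlet, and compare AFM scratch depths at one fixed location. If substrates are scarce, stay at 90. Once you have chosen, extend the run to an hour or two, expecting only a few nanometres.

For the continuous set, try 18 µL/min per inlet for about an hour. That gives one second of residence, and slow, prolonged grafting favours dense coverage. Image several areas for holes.

These timings have thin support, drawn from graphite in a single channel design, so confirm both recipes on your carbon before anyone seeds cells.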